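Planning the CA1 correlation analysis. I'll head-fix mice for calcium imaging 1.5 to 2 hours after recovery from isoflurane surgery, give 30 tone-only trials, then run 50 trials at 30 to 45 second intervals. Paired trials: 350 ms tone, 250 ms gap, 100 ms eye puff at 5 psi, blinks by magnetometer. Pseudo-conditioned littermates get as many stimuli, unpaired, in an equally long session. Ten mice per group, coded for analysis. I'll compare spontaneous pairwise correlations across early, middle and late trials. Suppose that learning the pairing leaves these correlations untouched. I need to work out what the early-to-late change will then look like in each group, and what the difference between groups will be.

Both groups should show the same early-to-late change on average, and the difference between their changes should be zero within sampling error. The shared change need not be zero, and its direction and size cannot be predicted from the design.

Fifty trials at these intervals take roughly 25 to 38 minutes, after the tone-only block. That is long enough for restrained mice to tire or lose attention, which can alter CA1 correlations. Drowsiness could increase synchrony, while habituation or less movement could reduce it, and continuing recovery from isoflurane may add its own drift.

For fatigue to masquerade as learning in the group comparison, though, it would have to affect paired mice appreciably more or less than controls. The pseudo-conditioned littermates have the same surgery, restraint, session length and number of tones and puffs, so there is little reason to expect that. Drift from these sources should appear in both curves and subtract out. An early-to-late change in the paired group alone would not be evidence of learning.

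I'll calculate the mean spontaneous correlation for each mouse in each block, using matched stimulus-free windows, and compare late-minus-early values between the two groups of ten. With no effect of learning, the curves should run roughly parallel, with no group-by-block interaction beyond chance, even if the paired mice acquire conditioned blinks and the controls do not.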